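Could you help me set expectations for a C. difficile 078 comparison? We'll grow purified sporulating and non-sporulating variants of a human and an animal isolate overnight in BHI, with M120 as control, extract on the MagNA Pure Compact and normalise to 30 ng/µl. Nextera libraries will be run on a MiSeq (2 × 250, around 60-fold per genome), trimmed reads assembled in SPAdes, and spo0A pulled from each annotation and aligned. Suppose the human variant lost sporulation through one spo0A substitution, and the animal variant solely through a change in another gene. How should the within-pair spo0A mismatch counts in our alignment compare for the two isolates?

Let's follow spo0A from the culture to the alignment. We start with one differing base in the human pair and none in the animal pair. In overnight BHI, a revertant or new mutant would have to take over much of a purified culture to alter its consensus, which is very unlikely. Extraction may leave DNA behind in tough spores, but those carry the same allele as the vegetative cells we do lyse. Normalising to 30 ng/µl changes only the concentration.

Next we fragment, amplify and sequence. Nextera can cover an AT-rich genome unevenly, and trimming discards some bases, but from around 60-fold we should still have dozens of reads over most of this roughly 800-base gene. Could sequencing error create or erase a mismatch? With errors at roughly a percent or less per trimmed base, we might see an odd wrong read at a position. To change the assembly, the same wrong base would need to dominate there, so that is very unlikely to affect our count.

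SPAdes then collapses the reads into a consensus, and a short, single-copy gene should assemble intact. Annotation is the last place we could leave something behind. If the substitution creates a premature stop, the extracted coding sequence may be shorter, making the alignment show a terminal gap. The downstream DNA is still in the contig, so we would simply extend to the full locus, and there would still be one substituted base. Any differences from M120 that both partners share drop out of the within-pair comparison.

We should therefore expect one nucleotide mismatch in the human pair and zero in the animal pair. The animal variant's causal change lies outside the sequence we are aligning, so finding it will take a genome-wide comparison with its sporulating partner.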